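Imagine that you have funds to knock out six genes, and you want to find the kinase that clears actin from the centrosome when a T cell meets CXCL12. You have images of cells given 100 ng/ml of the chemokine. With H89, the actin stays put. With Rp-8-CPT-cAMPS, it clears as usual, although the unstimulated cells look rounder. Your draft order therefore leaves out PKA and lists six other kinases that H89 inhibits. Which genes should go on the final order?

Hold that order, because it may omit the right kinase. The Rp compound competes with cAMP, while H89 competes with ATP. Although CXCL12 signals through Gi, it quickly raises cAMP in CEM T cells, partly through calcium. An antagonist that works at rest can therefore lose once you stimulate. Repeat at 25 ng/ml with the antagonist unchanged, checking that vehicle cells still respond and comparing each treatment with its own baseline. If actin loss now shrinks, PKA belongs on your list. This rests mostly on one cell line, so test yours first.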